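An analyst of aerial tuna surveys would ordinarily take a decline in distant sightings to mean overlooked fish. But observers may be lumping remote schools into single entries while listing nearby ones separately. In general, a tally can fall purely because its members have been regrouped.

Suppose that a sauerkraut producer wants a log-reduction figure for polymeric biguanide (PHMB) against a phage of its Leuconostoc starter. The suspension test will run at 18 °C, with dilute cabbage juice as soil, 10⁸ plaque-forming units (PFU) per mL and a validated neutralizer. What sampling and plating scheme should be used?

This comparison also needs the counted unit to mean the same thing under both conditions, or regrouping will pass for loss. Sanitizer exposure replaces distance, phages replace schools, and plaques replace logbook entries. The lumping would now be physical, and would make the product look too strong.

With lactococcal phages, PHMB can cluster particles that remain intact, an effect that neutralizer validation misses. Suspect it here as well. In three trials with water controls, neutralize samples at 0, 2, 10, 20 and 30 minutes and plate a full tenfold series. Report a PFU reduction only if dilutions agree and titers never recover beyond control scatter. If they repeatedly rise and fall, state that aggregation is suspected, and give the highest well-supported titer at or after the contact time as minimum survival.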